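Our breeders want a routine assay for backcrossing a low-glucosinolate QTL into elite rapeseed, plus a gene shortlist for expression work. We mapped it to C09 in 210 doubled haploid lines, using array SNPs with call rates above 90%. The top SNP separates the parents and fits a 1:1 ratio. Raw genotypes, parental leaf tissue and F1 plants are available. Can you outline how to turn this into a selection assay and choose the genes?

A SNP in an allopolyploid can map accurately even when one parent lacks its target segment, apparently because the probe reads the homoeologue. Converting it could give you an assay for an allele that does not exist. Evidence for this is limited, so check your own parents first. The first two steps matter most.

1. Put every marker, including those below 90%, in physical order. Look for adjacent failures shared by one parent and the same half of the lines. A few good SNPs among them do not exclude loss. Score the block as present or absent and compare glucosinolate levels.

2. Amplify both parents with primers matching both homoeologues and flanking diagnostic bases, then Sanger sequence. Double peaks indicate A and C, while A-only peaks suggest C is gone. An empty lane from C-specific primers could merely be a failed reaction.

3. Align roughly tenfold long-read coverage from the suspect parent to a contiguous assembly, preferably the other parent's, excluding secondary alignments. Divide regional depth by the chromosome mean. Expect about zero for C and two for A after replacement, or zero and one after simple deletion.

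4. For a replacement, split reads crossing its borders into 15-mers, remove those common to both subgenomes, and use the remainder to locate each switch. Verify both junctions by PCR and sequencing.

5. Build the breeding assay on a junction, paired with a reaction for the intact chromosome. Validate it on the parents and F1 plants, because backcross selection must recognise heterozygotes.

6. Shortlist all lost, duplicated and interrupted genes, searching the sequence for unannotated homoeologues. Compare sequence and expression copy by copy, since total expression can increase despite a loss. Causality will need functional tests.

If the neighbours call normally and both copies have normal depth, convert your SNP and compare alleles as usual.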